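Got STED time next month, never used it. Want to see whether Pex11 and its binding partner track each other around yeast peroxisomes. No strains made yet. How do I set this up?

Start the strains now, tagging at the native loci and checking that peroxisome number stays normal. Give Pex11 a C-terminal Halo for STED, since Halo usually labels more densely than SNAP. Unless the partner is abundant, use GFP and confocal for it, accepting about 250 nm resolution. Scarce proteins become scattered dots in STED, pulling correlation towards zero. Make a separate partner-Halo strain to confirm its location.

Enlarge the peroxisomes with oleate for Saccharomyces or methanol for Hansenula, since small ones barely resolve as rings. Label for an hour with about 1 µM SiR Halo ligand, wash well, fix and mount on concanavalin A-coated #1.5 coverslips. Saccharomyces may need PDR5 deleted to retain dye.

Record GFP first, use 775 nm depletion and 20 to 25 nm pixels for Pex11, and check registration. Correlate intensities around each ring against rotated profiles. Bring single-tag controls and Pex11 paired with an unrelated membrane protein.

Check brightness by confocal first, at your lowest expression. If labelling fails, use fluorescent protein tags with dye-labelled nanobodies. Use dual STED (SNAP plus a permeable 590 nm dye) only if both proteins label densely and reproducibly.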